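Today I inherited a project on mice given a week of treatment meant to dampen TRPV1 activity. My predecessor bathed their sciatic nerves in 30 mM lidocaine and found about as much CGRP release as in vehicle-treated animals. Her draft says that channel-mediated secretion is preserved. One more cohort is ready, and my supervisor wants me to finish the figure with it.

Before repeating this, I should ask what complete channel loss would have looked like. At 30 mM, it could have looked exactly like her result. That much lidocaine draws less CGRP from normal nerves than 10 mM does, and it triggers release needing neither TRPV1 nor TRPA1. Roughly half of the release that survives calcium removal relies on internal stores. Her data cannot support the sentence in the draft.

The remaining cohort goes entirely to 10 mM, where removing either channel leaves under a tenth of the response. That means 2.71 mg/mL anhydrous lidocaine hydrochloride in gassed synthetic interstitial fluid, with 1.5 mM calcium, at pH 7.4. Working at 32°C, I will wash for half an hour and collect four five-minute fractions, with lidocaine only in the third. I will subtract the second from the third and run a Mann–Whitney test, keeping her data separate.

Only those two concentrations are characterised, so I cannot assume 20 mM is safe. Any spare control nerves will test whether my response disappears in calcium-free buffer.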